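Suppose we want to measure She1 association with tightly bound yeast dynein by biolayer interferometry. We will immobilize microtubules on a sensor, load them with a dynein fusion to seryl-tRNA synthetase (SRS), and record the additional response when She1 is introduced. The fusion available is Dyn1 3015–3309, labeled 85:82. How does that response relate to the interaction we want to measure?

Begin with occupancy. For simple binding at free fusion concentration F, the occupied fraction of microtubule sites is F/(Kd + F). If She1 binds only through the fusion, its background-corrected response is approximately proportional to N × F/(Kd + F) × r, where N counts the sites and r is the She1 recruited per bound fusion at a fixed She1 concentration.

The construct affects both Kd and r. Dyn1 3015–3309 has the weak 89:82 stalk register, since true 85:82 starts four residues later. Its Kd is about nine times that of the binding domain grafted onto SRS's own coiled coil. By fluorescence microscopy, it also recruits less She1 at equal occupancy. Raising F can compensate for Kd, but it leaves r untouched. A sensor would be reading the same proteins, so the procedure follows:

1. Insert Dyn1 3097–3220 directly between 23 residues of SRS's outgoing helix and 29 of its return helix, with the globular body retained.

2. Eliminate direct She1 binding by digesting taxol-stabilized microtubules with fresh subtilisin, 1–2 mg/ml, at 37 °C for 60–75 minutes. Include a reference sensor without fusion.

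3. Titrate the graft beside 3015–3309, keeping each fusion present when the fixed concentration of She1 is added.

4. Subtract the reference and compare She1 responses at equal amounts of bound fusion, which isolates r.

If the native stalk is required, use 3019–3309 cross-linked through K3077C/A3250C, without reductants. The boundary correction alone strengthens binding only partly.

Why is r larger for the graft? It probably favors the strong-binding conformation that She1 prefers, although replacing the stalk could also alter folding or access to the domain. The choice does not depend on which explanation holds, because tighter binding and greater recruitment occur either way. Load the sensors with the graft for the main measurement.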